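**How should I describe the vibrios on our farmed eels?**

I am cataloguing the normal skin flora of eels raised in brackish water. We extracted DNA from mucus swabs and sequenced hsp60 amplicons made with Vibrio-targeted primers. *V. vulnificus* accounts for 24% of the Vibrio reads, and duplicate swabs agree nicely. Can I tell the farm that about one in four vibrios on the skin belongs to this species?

**Best answer:** Vibrio hsp60 reads tend to overrepresent *V. vulnificus* and *V. cholerae*. Both carry the gene on each of their two chromosomes, which may contribute alongside primer affinity. Tell the farm that 24% is probably too high, perhaps about twofold. Duplicate swabs share that error.

The evidence is narrow, and another protocol could even reverse the bias, so check yours instead of just halving. Extract and sequence an even mixture of counted cells, and calculate each species' efficiency as read share divided by cell share. Divide your swab shares by these efficiencies, rescale to 100%, and validate on uneven mixtures.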